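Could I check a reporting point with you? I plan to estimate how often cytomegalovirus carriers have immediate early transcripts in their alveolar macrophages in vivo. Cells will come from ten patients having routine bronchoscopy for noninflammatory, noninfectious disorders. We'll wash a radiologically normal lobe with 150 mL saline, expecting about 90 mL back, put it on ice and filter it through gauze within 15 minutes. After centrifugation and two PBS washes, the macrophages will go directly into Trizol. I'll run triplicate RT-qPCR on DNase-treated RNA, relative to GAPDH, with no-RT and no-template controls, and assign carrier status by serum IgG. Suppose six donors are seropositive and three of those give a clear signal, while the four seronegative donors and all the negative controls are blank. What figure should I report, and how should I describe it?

Your question is about carriers, so the denominator is the six seropositive donors. The four seronegative donors support specificity, and the blank no-RT controls argue against viral DNA as the source. The cells are chilled promptly and never cultured, so the transcripts should reflect their state in the lung.

Could bronchoscopy patients have hidden inflammation that switches these genes on? To explain the result, it would have to be present in half your carriers despite their noninflammatory, noninfectious diagnoses and a radiologically normal lobe. That seems unlikely, and differentiation into macrophages itself favours immediate early expression, so naming the population is enough. These transcripts mark the start of the lytic programme, so I'd describe them as gene expression, which doesn't necessarily mean virus production.

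I'd write: "Cytomegalovirus immediate early transcripts were detected in freshly isolated alveolar macrophages from three of six seropositive patients (50%; exact 95% confidence interval 12–88%) and none of four seronegative patients undergoing bronchoscopy for noninflammatory, noninfectious conditions, consistent with expression in vivo."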